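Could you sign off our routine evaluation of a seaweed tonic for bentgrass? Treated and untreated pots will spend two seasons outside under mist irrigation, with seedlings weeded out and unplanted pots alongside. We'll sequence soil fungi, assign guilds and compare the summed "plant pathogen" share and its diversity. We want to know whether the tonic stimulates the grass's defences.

Your endpoint adds many things together and attributes them all to one source. Such a figure overstates that source whenever others contribute, and it moves when they move. Cells weighed in liquid are a good example: their faster mass gain on entering division looks like extra biosynthesis, but can come from swelling, possibly through ion uptake.

In your pots, the other source would be fungi living on something besides bentgrass. Damp outdoor soil readily grows moss, and moss parasites count as plant pathogens. If the tonic discouraged one, you could announce stronger defences in a grass that hadn't changed. Diversity could rise too, simply because the remaining taxa became more even.

So amend the plan before running it. One taxon with an overlooked likely host can carry most of the effect, regardless of seedling removal or its absence from unplanted pots. Score moss, liverwort and weed cover throughout. Identify which taxa supply the treatment difference, and read up on their hosts. Then rerun both abundance and diversity models without the dominant taxon and specialists on other plants, reporting both sets of effect sizes. Test defences only if plausible bentgrass pathogens respond.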